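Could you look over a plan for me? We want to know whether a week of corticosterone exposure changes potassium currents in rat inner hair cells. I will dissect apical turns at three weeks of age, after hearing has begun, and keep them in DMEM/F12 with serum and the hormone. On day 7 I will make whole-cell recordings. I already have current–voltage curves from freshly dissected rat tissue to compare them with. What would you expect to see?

Your comparison could blame corticosterone for changes caused by the medium. Post-hearing gerbil inner hair cells stay recordable for at least eight days, but ordinary medium makes them regress. Fast BK current disappears by about day 5, leaving a slow delayed rectifier, and the immature inward rectifier I_K1 returns, reaching around 100 pA by day 8. Millimolar calcium closes most resting transducer channels, removing a depolarising current that maintains maturity.

Buffer free calcium to an endolymph-like 40 µM with roughly 2.2 mM HEDTA, and verify the concentration. This increases resting transducer current and helps preserve BK. Record hormone and vehicle cultures on the same day, keeping your fresh tissue as a second reference.

Measure BK near −25 mV, 0.7–1 ms after stepping from −84 mV. Look for I_K1 as an inward current that activates during hyperpolarising steps from −64 mV.

The gerbil evidence is thin, and rats may differ in both survival and timing. Before adding hormone, check untreated rat explants in each medium on days 5 and 8.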